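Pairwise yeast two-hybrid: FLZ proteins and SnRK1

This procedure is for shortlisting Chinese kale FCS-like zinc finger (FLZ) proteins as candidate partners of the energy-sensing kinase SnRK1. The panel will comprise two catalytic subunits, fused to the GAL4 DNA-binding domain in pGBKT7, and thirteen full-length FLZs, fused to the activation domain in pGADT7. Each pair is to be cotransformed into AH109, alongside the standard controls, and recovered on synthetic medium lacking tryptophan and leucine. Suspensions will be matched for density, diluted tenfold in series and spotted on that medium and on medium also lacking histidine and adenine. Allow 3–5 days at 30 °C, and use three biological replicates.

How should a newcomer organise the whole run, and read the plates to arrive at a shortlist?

If my shortlist proved wrong despite good controls, what would I have missed? A poorly expressed FLZ fusion would look like a non-binder, since growth without tryptophan and leucine only confirms the plasmids. That could cost a few candidates, but would hardly undermine the positives. Yeast SNF1 subunits might also bridge a pair, but FLZs are small adaptors suited to binding the kinase directly, and even a bridged partner merits follow-up. Neither risk changes the plan.

I would first test both baits against empty pGADT7 and all thirteen preys against empty pGBKT7, since p53/T-antigen and lamin/T-antigen cannot reveal autoactivation by my constructs. I would then cotransform the 26 pairs, grow three independent colonies of each, wash them, adjust to an OD600 of about 0.5, and spot 5 μl of each tenfold dilution on both media, with controls alongside. I would photograph on days three and five.

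I would shortlist any FLZ that reproducibly grows without histidine and adenine, into the dilutions, with either subunit, provided its empty-vector controls stay blank and growth on the permissive plate is even. Faint growth confined to the undiluted spot is doubtful, and no growth means only that no interaction was detected. The shortlist can then go to confirmation in plants.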